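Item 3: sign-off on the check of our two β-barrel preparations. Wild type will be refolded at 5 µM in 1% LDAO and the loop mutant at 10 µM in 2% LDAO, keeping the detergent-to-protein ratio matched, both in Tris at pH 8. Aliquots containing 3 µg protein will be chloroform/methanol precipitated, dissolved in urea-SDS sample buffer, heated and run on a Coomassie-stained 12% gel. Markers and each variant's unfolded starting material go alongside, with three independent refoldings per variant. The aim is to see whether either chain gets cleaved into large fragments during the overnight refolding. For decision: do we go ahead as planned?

The mutant sits in twice as much LDAO as the wild type, which matters if detergent reaches the gel, since it can distort bands and change migration. But the mutant is also twice as concentrated, so 3 µg comes in about half the volume and brings essentially the same amount of detergent. The chloroform/methanol step then removes most of that, so I see little reason for the lanes to behave differently on this account.

With a β-barrel, the more tempting misreading is to take a folded species for a fragment. Many barrels stay folded in SDS and run at a different apparent size from the unfolded chain. Here, though, the protein is precipitated with solvent, dissolved in urea and SDS, and heated, which should collapse those forms into one denatured band. Losing the folding information costs you nothing, because you are asking whether the chain is intact. That treatment also separates the pieces of a nicked barrel, which might otherwise hold together and pass for full-length protein.

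Could you miss real cleavage? Small peptides might precipitate poorly or run off a 12% gel, and trimming a few residues might not shift the parent band visibly. Large fragments, however, should generally be recovered and resolved, and 3 µg is enough for Coomassie to show them if an appreciable share of the protein is cut. A clean lane would therefore mean no substantial cleavage into large pieces, which matches your aim.

The remaining ambiguity would be a lower band that was there before refolding, or a mobility difference caused by the loop mutation itself. Running each variant beside its own starting material deals with both, and three independent refoldings will show whether a new band recurs or belongs to one bad tube. The different protein concentrations could complicate a comparison of cleavage rates, but you only need to know whether each preparation gets cut under its own conditions.

Go ahead as planned.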